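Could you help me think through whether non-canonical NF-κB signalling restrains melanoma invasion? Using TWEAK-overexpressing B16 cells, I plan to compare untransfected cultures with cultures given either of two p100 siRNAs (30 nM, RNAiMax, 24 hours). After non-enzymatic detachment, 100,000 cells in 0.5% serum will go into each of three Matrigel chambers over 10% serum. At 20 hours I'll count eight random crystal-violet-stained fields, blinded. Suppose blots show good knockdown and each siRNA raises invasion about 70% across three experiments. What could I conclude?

A transfected B16 cell spends its first hours taking up cationic lipid and RNA, which its untransfected counterpart never encounters. Membrane stress or innate RNA sensing could alter its motility, and both siRNAs would share that effect. To explain the result, however, delivery alone would have to raise invasion by about 70%. Short duplexes at 30 nM with RNAiMax are usually well tolerated, and a stressed cell more often attaches and moves poorly. A delivery artefact of this size and direction is possible but unlikely, as is the same off-target effect from two different sequences.

Over the following day, the cell keeps receiving its own TWEAK signal and processing p100 into p52, while the supply of new p100 dwindles. Gentle detachment preserves its surface receptors, and it crosses the Matrigel between 24 and 44 hours after transfection, when silencing normally remains strong. It should therefore still be depleted when measured. Extra division is a poor explanation, since it would require roughly three-quarters of an additional doubling within 20 hours, starting in low serum.

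The cell does lose two things, because p100 is both the precursor of p52 and an inhibitor that holds RelB and other NF-κB subunits in the cytoplasm. Releasing those subunits could promote invasion. With sustained TWEAK signalling already consuming p100, loss of p52 output is the more natural reading, provided the blots show that p52 also falls.

The result would support the conclusion that p100/p52 restrains Matrigel invasion in these TWEAK-overexpressing cells, most likely through non-canonical NF-κB signalling. A non-targeting siRNA arm is needed to establish that attribution formally, and it would probably sit near the untransfected baseline. The conclusion would not yet extend to other melanomas or to invasion in vivo.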